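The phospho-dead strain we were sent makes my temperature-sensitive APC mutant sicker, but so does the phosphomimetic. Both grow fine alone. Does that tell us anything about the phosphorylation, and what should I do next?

Not much yet. The simplest reading is that both alleles are mildly impaired, which only shows when the APC is compromised. Aspartate and glutamate often mimic phosphate poorly, so both could behave as unphosphorylated protein, or both substitutions could disturb folding or binding. A need to cycle between states is possible, but this result doesn't establish it.

First, rule out something else the strains share. A tag, linked marker or background difference can enhance an APC mutant while causing no phenotype alone. Ask the sender for full genotypes and the wild-type version made the same way, and sequence the alleles. Cross all three to your APC mutant, then spot several independent double-mutant spores in tenfold dilutions at 25, 28, 30 and 33°C, alongside APC single-mutant siblings.

If the matched wild type also enhances, or the sickness doesn't segregate with the allele, remake the mutations untagged and markerless in your background. If the alleles are tagged, do this even when the tagged wild type behaves normally, since a tag may matter only on the mutant protein and can occasionally reverse an interaction. If the untagged mutants enhance, compare protein levels by western with an antibody to the native protein, since reduced abundance could explain both. Rescue by a wild-type copy on a CEN plasmid would support partial loss of function.

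If levels are normal, look for phosphorylation directly, using Phos-tag gels with a phosphatase control across a synchronized cycle. The stronger genetic test is whether reducing the candidate kinase's activity also enhances the APC mutant, with no further effect in the phospho-dead strain.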